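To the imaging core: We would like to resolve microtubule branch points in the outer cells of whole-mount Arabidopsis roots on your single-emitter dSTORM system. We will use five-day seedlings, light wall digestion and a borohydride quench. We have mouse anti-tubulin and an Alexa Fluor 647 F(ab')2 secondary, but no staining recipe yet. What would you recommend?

Your target is crowded and sits in thick material, which matters for any technique that pinpoints one emitter at a time. The more label present, the more often signals overlap, and the more stray light arrives from other depths.

Root walls restrict TIRF, so we can't shut that light out. With heavy staining, the narrow fork of a branch could fill in and go uncounted.

Please go far below the usual 1-10 µg/mL of secondary, which can leave whole roots with no recognizable filaments. Other facilities have had varying results, so let's verify this on your material. Use primary at 1 µg/mL, and bring roots stained with 0.02, 0.04, 0.1 and 0.4 µg/mL secondary. We anticipate using 0.04-0.1, and will pick the concentration that localizes most precisely without opening gaps along the filaments.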